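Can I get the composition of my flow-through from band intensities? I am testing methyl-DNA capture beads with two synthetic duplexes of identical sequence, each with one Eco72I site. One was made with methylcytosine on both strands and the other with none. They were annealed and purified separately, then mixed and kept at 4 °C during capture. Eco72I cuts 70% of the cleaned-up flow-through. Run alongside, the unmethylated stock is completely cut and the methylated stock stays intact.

Yes. Divide the product signal by the total lane signal and report about 70% unmethylated and 30% fully methylated DNA.

That reading would be unsafe if some molecules were methylated on just one strand, since Eco72I can cut roughly half of those in an overnight digest, putting them in both bands. Your duplexes were annealed separately and never melted together, so they have had no real opportunity to swap strands. Only the two original species are present, and your controls show that the digest distinguishes them. No correction is needed.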